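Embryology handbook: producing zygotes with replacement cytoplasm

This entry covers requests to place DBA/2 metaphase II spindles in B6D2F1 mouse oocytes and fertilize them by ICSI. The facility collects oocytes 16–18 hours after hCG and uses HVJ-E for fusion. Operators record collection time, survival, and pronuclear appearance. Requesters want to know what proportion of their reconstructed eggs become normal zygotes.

1. **Begin with ICSI, avoiding the intact recipient's spindle.** Transfer can activate eggs despite the use of HVJ-E. Transferring and resting them before injection can therefore restart meiosis without sperm.
2. **Continue immediately with 5–10 minutes in 2.5 µM cytochalasin B.** Keep batches small, because injection starts activation and delayed exchange is untested.
3. **Withdraw the recipient spindle with a 15 µm pipette and the donor spindle with a 12 µm pipette.** The narrower bore carries fewer mitochondria.
4. **Swing off surplus donor cytoplasm in 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium, mixed 5:3:2.** This further limits carryover.
5. **Treat half the karyoplast with HVJ-E for 40–60 seconds, insert it under the zona, and press for 3–5 minutes.** Close contact promotes rapid fusion.
6. **Wash fused eggs thoroughly before culture.** Residual cytochalasin can block polar body release.
7. **Report the share of reconstructed eggs with two pronuclei and a second polar body.** It should approach the ICSI-only rate.

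Other facilities have had mixed results. Verify the benefit for each strain by running both orders in shared sessions with equally aged eggs.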